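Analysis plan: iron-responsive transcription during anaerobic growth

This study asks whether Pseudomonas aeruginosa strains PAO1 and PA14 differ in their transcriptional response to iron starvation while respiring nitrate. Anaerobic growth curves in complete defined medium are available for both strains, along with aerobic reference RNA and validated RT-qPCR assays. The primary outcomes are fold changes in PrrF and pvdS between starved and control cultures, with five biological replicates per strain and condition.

Starvation will be imposed by adding calprotectin, a protein that binds Fe(II), to iron-replete medium. This permits growth and strong induction of both targets. Iron omission is unsuitable because on nitrate it nearly arrests growth while leaving both close to baseline. The likely but unproven reason is that the cells lack enough iron to respond.

1. Both arms will receive defined medium with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, 0.1 µM copper, and 0.1 µM nickel. Calcium at 1 mM will support tight metal binding.

2. Calprotectin will be exchanged into 20 mM Tris, 100 mM NaCl, pH 8.0. Heterodimer molarity will be calculated as A280/18,450 for a 1 cm path.

3. Because laboratories do not all see the same effect, each strain will be piloted at 0, 10, and 20 µM. We will adopt the lowest dose that induces PrrF while viable counts increase, provisionally 10 µM. Controls will receive equal buffer.

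4. Metal-replete precultures will be diluted to OD600 0.05 in stoppered, acid-washed glass vials purged of oxygen. Cells will be collected after about 8 hours at 37°C.

5. The treatment will be considered effective when continued growth accompanies induction of PrrF, feoB, and phuR. Poor growth and total cellular iron will not count as evidence of a response. Neither will pvdA, pyoverdine, or antR, which are unreliable indicators without oxygen.

6. Anaerobiosis will be confirmed by elevated nirS or hemN relative to the aerobic RNA.

7. Transcripts will be normalized to reference genes shown to be stable across arms. Strain differences will be tested as the strain-by-treatment interaction on log2 expression.

8. We will report znuA and mntH2 alongside the primary outcomes, since calprotectin also sequesters zinc, manganese, and nickel. Conclusions will be restricted to this medium and harvest time.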